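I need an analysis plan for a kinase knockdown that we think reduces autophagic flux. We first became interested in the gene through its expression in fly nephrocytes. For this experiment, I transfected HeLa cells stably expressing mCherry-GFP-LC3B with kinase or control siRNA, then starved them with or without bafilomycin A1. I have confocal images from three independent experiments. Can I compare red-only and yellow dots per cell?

Your images come from HeLa cells, where tandem LC3 forms countable vesicles, so proceed. Count both dot classes per cell with fixed thresholds and compare experiment means. Fewer red-only dots suggest reduced flux, provided bafilomycin shifts your control dots toward yellow. Counting becomes doubtful in fly garland nephrocytes, where apparently rapid reporter destruction makes loss of whole-cell GFP the suggested sign of autophagy. Reports on that disagree, so validate it with induced and blocked controls if you move into those cells.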